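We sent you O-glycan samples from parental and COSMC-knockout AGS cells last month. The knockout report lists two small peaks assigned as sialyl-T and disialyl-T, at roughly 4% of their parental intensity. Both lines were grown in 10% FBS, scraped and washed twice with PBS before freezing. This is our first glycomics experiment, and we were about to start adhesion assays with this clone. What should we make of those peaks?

My best bet is that those peaks come from the serum, and your clone is fine. FBS is rich in fetuin, whose main O-glycans are sialyl-T and disialyl-T, and two PBS washes won't remove it all. The bovine and human structures are identical, so this analysis alone can't establish their source.

There are four explanations worth considering, likeliest first:

- Serum proteins came through with the cells. Grow both lines serum-free for 24 to 48 hours if they tolerate it, wash the monolayers three times before scraping, and wash the pellets twice more. Serum peaks should fall sharply.
- The clone makes a little core 1 (T antigen). COSMC is the chaperone for T-synthase, and its close relative COSMC2 may act as a weak backup if your cells express it. If you need complete loss, knock out the enzyme's gene, C1GALT1.
- A few cells have functional COSMC. Recloning fixes this, and is worth doing promptly because they can take over.
- Parental sample carried over during analysis. Ask us to check the run order and blanks, and rerun the knockout after a blank if needed.

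The quickest check is an afternoon of flow cytometry. Treat both lines with neuraminidase, which exposes T antigen hidden by sialic acid, then stain with the fluorescent lectins PNA (for T) and VVA (for Tn, the truncated glycan), starting at about 5 µg/mL. Include unstained cells and a PNA control with 200 mM galactose, and use serum-free staining buffer.

A uniformly VVA-bright, PNA-negative population means you can start your adhesion assays. A small, separate PNA-bright population means you should reclone first. A slight shift of the whole population suggests bound serum or residual synthesis, and either is usually acceptable, provided you don't claim that core 1 is completely absent.

For the assays, use early-passage cells and detach both lines with EDTA, since trypsin clips surface proteins. Confirm any difference with a second clone or COSMC rescue, because adhesion varies between clones anyway.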